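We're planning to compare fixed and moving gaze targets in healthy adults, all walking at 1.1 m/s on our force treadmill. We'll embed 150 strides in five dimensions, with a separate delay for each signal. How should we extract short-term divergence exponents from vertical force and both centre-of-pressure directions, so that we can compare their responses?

Speed is the usual worry, but yours is the same throughout. I'd attend to measuring three different signals with one procedure, since a single setting can suit some candidates much better than others. A polymer-based drug formulation, for instance, can excel at the standard test pH, yet lose its advantage over ordinary crystals in slightly more acidic fluid.

Your counterpart to pH is the fitting interval. One stride would understate the vertical rate and cover the others incompletely, so their responses wouldn't describe the same phase.

On the limited evidence available, vertical force stops rising steeply after 0.5–0.75 stride, mediolateral centre of pressure after 1.5–2, and anteroposterior later still, even though it repeats every step. Let the log divergence curves set the limits. Run each to its plateau, giving anteroposterior the longest, and fit between the points where it first completes 10% and 90% of its ascent. Overlay the fits, rejecting the rule if a slow tail dominates, and confirm that small changes in thresholds and curve length leave your findings intact.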